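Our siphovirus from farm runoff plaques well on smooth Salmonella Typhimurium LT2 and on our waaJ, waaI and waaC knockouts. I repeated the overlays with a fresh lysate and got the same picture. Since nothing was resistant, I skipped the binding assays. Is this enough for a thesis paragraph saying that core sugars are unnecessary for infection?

Not yet. Those knockouts also shed O-antigen, which can expose an alternative protein receptor and conceal a strict core requirement in LT2.

Test ΔwaaB, which loses a branch galactose but remains smooth, and confirm its normal ladder by silver staining. If plaques disappear and return with complementation, wild-type infection needs that galactose. Continued plaquing rules out only that sugar.

Do the binding assays too, including on sensitive strains, since poor attachment can still yield plaques. Calculate adsorption as 1 − (supernatant titre / cell-free control titre), comparing your existing knockouts with rough, full-core ΔwaaL.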